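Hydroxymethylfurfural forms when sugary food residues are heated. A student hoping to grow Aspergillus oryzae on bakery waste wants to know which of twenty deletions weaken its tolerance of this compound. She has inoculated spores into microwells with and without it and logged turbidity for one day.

A turbidity ranking could label sensitive mutants normal. Spores germinate, establish biomass and then keep extending, and early turbidity plausibly emphasizes the first two stages. On agar, radial gain is approximately v × (time − lag), so several days' measurements separate speed, v, from delay. Taking treated v over untreated v cancels baseline vigor. Dividing by wild type's ratio cancels normal inhibition, leaving values below one for sensitive mutants. Therefore, run both formats, include a strong dose, count germination separately and keep reproducible hits from either. That also checks whether the formats disagree in this species.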